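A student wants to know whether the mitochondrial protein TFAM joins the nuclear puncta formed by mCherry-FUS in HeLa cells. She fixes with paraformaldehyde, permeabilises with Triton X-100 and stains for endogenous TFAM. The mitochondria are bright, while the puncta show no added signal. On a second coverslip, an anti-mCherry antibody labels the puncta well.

An antibody can stain its target elsewhere yet miss it inside puncta. Anti-mCherry tests only penetration, so TFAM's epitopes could still be masked.

Coexpress mCherry-FUS with GFP-TFAM that lacks its mitochondrial targeting sequence but retains the epitopes. Stain identically with the same anti-TFAM antibody and a far-red secondary, confirming that diffuse fusion stains. If the antibody tracks GFP enrichment in FUS puncta, report "no detectable enrichment" of endogenous TFAM. If it misses them, or GFP never enters, recruitment is undetermined. Evidence for this failure is thin, so check your own antibody.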